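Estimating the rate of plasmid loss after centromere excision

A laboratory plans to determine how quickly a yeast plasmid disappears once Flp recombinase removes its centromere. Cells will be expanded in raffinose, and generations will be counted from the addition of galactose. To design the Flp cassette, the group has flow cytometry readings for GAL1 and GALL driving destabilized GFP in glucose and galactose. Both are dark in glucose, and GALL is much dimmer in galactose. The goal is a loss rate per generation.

The rate calculation assumes that excision begins when galactose is added. Plasmids that recombine earlier have already been missegregating, which distorts the fitted curve. The available readings cannot test this assumption, because glucose adds Mig1 repression and a degron erases faint signals.

Nor does dim induction establish a tight off state. In raffinose, GALL leaks more than GAL1 while offering about 2% of its induced output. The likely cause is loss of one of two neighboring Gal4 sites needed for full Gal80 repression.

Begin therefore with one integrated copy of GAL1-Flp. To confirm the choice, measure stable, single-copy reporters at steady state in raffinose and calculate leak as uninduced fluorescence divided by fully induced GAL1 fluorescence, first subtracting medium-matched autofluorescence from each.

Reporter leak is not an excision rate. Keep the final strain on glucose, then assay excision and plasmid retention after raffinose growth and in an uninduced culture at the last sampling. If prior excision is appreciable, shorten the raffinose stage. Only then fit retention against generations.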